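To learn how much the late sodium current lengthens a heart cell's action potential, people block it with ranolazine. I read that in mouse cells the action potential then gets longer, probably because other currents are affected, while the more selective eleclazine shortens it. So one drug's effect needn't be its target's contribution.

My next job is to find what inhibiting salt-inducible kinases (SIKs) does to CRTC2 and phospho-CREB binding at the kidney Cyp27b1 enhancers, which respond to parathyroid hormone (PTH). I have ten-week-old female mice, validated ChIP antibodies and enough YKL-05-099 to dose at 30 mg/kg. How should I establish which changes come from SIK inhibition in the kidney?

I too would be reading a target through a drug, and anything else it moves will be counted in. My equivalent of those other currents is PTH, although it would arrive from another organ, so I need blood samples. Extra PTH would phosphorylate CREB, and I would overcredit renal SIKs.

YKL-05-099 can raise serum PTH and, probably as a result, enhancer phospho-CREB. The unrelated SK-124 can recruit CRTC2 while raising neither. Labs differ on the PTH rise, so I must check. I'll run both drugs, matched vehicles and PTH itself, measuring PTH and the suppressing hormone FGF23 from 30 minutes to 24 hours, including one and three hours. I'll call only the effects shared by both drugs probably on-target.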